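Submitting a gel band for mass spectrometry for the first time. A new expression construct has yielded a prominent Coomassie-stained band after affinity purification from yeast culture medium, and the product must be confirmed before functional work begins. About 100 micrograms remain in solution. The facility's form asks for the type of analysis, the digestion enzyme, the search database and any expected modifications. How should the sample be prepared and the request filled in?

Request protein identification by LC-MS/MS after in-gel trypsin digestion, with a sequence coverage map. This needs only a few micrograms, leaving most of your material for functional work.

Run 2 to 5 micrograms on a reducing gel with empty lanes on either side, stain with fresh, MS-compatible Coomassie and rinse well. Photograph it, then cut the band tightly with a new blade and place it in a clean tube. Wear gloves and avoid trays used for blotting, since keratin and milk proteins are common contaminants. Send it moist and chilled, unless the facility specifies otherwise. They normally handle reduction, alkylation and digestion.

Trypsin suits most proteins, but check a theoretical digest first. If important regions lack peptides of roughly 7 to 25 residues, request a second digest with chymotrypsin or Glu-C.

For the database, specify your yeast host's proteome, common contaminants and your exact construct, supplied as a FASTA file. Include tags, linkers and both the precursor and expected mature forms. Ask for a semi-tryptic search to catch alternative N-termini, particularly with the alpha-factor leader, which often leaves extra residues.

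Enter cysteine carbamidomethylation as fixed, assuming they use iodoacetamide, with methionine oxidation and asparagine deamidation as variable. Mention possible N- and O-glycosylation, because glycopeptides are missed in routine searches. If the protein has N-glycosylation sites, treat a portion with PNGase F before the gel and submit the shifted band, avoiding the enzyme itself near 35 kDa. Declare this treatment, as it converts occupied asparagines to aspartate.

A convincing result has your protein as the dominant hit, with many unique peptides along its length. Coverage gaps are normal and do not establish truncation, but calling the band full length takes evidence for both ends. If that is missing or exact ends matter, also send 10 to 20 micrograms of solution for intact mass, deglycosylated without detergent and with the buffer stated.

If your protein has disordered regions rich in serine and threonine, add Edman sequencing of the band blotted onto PVDF to find where it starts. O-glycans survive PNGase F, can spoil the intact mass measurement and can make a fragment run above the full-length position. Nickel binding does not prove that a His-tagged end remains, since tagless fragments can copurify, probably through native histidine clusters, so check with an anti-tag blot.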